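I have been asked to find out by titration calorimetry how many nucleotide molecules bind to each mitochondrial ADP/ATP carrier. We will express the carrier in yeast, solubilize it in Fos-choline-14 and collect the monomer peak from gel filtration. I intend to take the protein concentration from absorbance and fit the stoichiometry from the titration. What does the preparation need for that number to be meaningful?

The usual approach is to trust a clean monomer peak, but inactive protein can give one too, and it would drag my fitted stoichiometry down. Human melatonin receptor MT1 from Pichia is monomeric in Fos-choline-14 yet binds no ligand. Adding 0.1% CHAPS gives monomers that bind, whereas a CHAPS-rich mixture gives oligomers or aggregates. If Fos-choline-14 does its damage by removing essential lipids, my carrier could be vulnerable too.

A carrier is quite a different protein, so I need a pilot. I will divide one membrane batch and extract with 0.25% Fos-choline-14 plus 0, 0.1% or 1% CHAPS. I will purify these in 0.1% Fos-choline-14 plus 0, 0.1% or 0.5% CHAPS, respectively, always with cholesteryl hemisuccinate at a tenth of the detergent weight. The middle condition is my first choice.

Even good MT1 preparations show only about a tenth of the protein binding by filtration, so I also need an independent count of functional carriers, using a tight inhibitor. I will scale up whichever condition yields the most active monomer, or screen other detergents if all three fail.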